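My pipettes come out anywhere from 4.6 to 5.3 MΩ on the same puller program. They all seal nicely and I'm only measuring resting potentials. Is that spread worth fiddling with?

No, that spread is normal, and I'd leave the program alone. You're within about 7% of 5 MΩ, which is good consistency for a puller. Resting potential is measured with essentially no current flowing through the pipette, so these small differences in resistance won't affect the reading.

Your attention is better spent on the voltage offset and timing. Zero each pipette in the bath just before sealing, read the potential in I = 0 at a consistent time soon after break-in, and check the offset again after withdrawing. If it has drifted by more than 2 or 3 mV, rechloride the wire. Also say whether you corrected for the junction potential, which is around 15 mV with a potassium gluconate internal.

I'd only revisit the puller if resistances start trending outside roughly 4 to 6 MΩ or sealing gets worse. Until then, keep using them as they come.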